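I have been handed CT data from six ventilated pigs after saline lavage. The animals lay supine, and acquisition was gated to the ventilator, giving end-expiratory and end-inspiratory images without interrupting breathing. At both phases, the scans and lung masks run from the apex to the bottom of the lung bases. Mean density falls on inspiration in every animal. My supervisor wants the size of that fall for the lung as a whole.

Lung tissue slides caudally during inspiration, so a stationary CT plane sees different tissue at the two ends of a breath. Just above a pig's diaphragm, density can rise towards the hila by about 3 HU/mm. The arriving tissue is then denser and hides part of the fall. With a single slice, I would subtract gradient times caudal displacement from the observed change. I would first check the gradient in adjacent slices, since findings differ between labs.

Can any tissue enter or leave my measurement, though? These masks cover the entire lung at both phases. Tissue that moves a few millimetres lands in another slice that I am already counting. There is no exchange of tissue to correct for, and an adjustment would only introduce error.

I will do the ordinary analysis. I will inspect the masks, exclude large vessels and bronchi consistently, and average all lung voxels at each phase. Then I will subtract the expiratory mean from the inspiratory mean for each pig and report those differences as they stand.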